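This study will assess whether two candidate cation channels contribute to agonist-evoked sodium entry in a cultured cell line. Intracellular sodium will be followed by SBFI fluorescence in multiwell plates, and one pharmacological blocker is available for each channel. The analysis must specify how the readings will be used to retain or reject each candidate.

The primary analysis will depend on first showing that each blocker leaves unstimulated readings unchanged. A direct comparison of agonist wells with and without blocker can miss a contributing channel. In HGT-1 cells, the caffeine response relies substantially on TRPM5, yet the TRPM5 blocker TPPO at 500 μM generates a signal of its own and approximately doubles the total. The relevance of such shifts to our cells and compounds will be determined as follows.

1. Every experiment will contain matched vehicle (V), agonist (A), blocker alone (B) and blocker with agonist (C). Each blocker will be tested at its intended concentration and two lower concentrations.

2. Dye-free wells will be read with vehicle and with each blocker concentration to detect spectral interference.

3. A concentration will be eligible only if it is expected to block the channel, B agrees with V, and dye-free background is unaltered. Tolerances will be fixed beforehand from assay variability. Shifts in either direction will count, because an increase can conceal inhibition and a decrease can imitate it.

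4. At eligible concentrations, C − B will be compared with A − V within each experiment, and the differences will be summarized across independent cultures. A smaller response under blockade will count as supporting evidence for the channel.

5. If no concentration is eligible, the affected candidate will be tested by siRNA, with each channel silenced separately. Knockdown will be verified, and agonist responses will be compared with both mock and non-targeting controls. Partial silencing will not automatically disqualify a culture, as it can suffice to reveal a contribution. If silencing is impractical, a different readout will be substituted.

Eligible blocker concentrations will be used first, with knockdown serving as a practical fallback. Any candidate whose blocker fails the eligibility test will be retained and sent forward to step 5, whatever its combination wells show.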